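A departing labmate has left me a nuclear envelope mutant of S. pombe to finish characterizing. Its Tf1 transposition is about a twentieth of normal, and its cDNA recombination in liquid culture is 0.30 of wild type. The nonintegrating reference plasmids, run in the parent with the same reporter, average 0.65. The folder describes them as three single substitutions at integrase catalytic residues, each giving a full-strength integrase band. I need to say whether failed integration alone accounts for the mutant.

At face value the answer is no, because the mutant recombines far less than elements that cannot integrate at all. Is there any reason to distrust that reference?

There would be if it came from a frameshift that eliminated integrase. The protein contributes to recombination even when catalytically dead, so removing it understates what a clean integration block should leave. These plasmids produce the full amount of protein, however. Its contribution is already in the 0.65, and I can use that number as it stands.

First, I'll confirm from the raw sheets that the frequencies are recombinants per viable cell, each normalized to the wild type from the same run.

Second, I'll look at the spread among the three plasmids and their replicates, then draw a cutoff a little below their mean. The exact position is a judgment, but 0.30 is unlikely to be a close call.

Third, I'll express the mutant relative to the reference. The ratio 0.30/0.65 is about 0.46, so roughly half the expected signal is missing. I won't translate that into half the nuclear cDNA, since the two may not be proportional.

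Fourth, I'll quantify Gag and integrase in the mutant host. If either is down at least twofold, I'll set the strain aside as having a protein-level defect.

Fifth, I'll examine mature cDNA on a DNA blot. A weak band despite normal proteins would direct me toward reverse transcription or cDNA stability. A normal band would leave delivery to the nucleus, or recombination itself, as suspects.

My working conclusion is that failed integration alone does not account for this mutant. Transposition has fallen much further than recombination, so I'll note that an additional defect at integration remains possible.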